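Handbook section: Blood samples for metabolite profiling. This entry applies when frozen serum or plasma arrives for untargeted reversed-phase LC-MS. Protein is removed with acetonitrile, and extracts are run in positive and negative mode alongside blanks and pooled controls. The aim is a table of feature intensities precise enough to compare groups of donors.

1. Bring the thawed sample to 1% (v/v) formic acid before adding solvent. Acetonitrile alone can give weaker, more variable signals, possibly because protein-bound metabolites leave with the pellet. Acidifying the finished extract does not restore them.
2. Measure the dose carefully: acid volume = sample volume / (stock percentage − 1), so 50 µL takes 5.6 µL of 10% aqueous acid. Less than 1% falls short, and more adds nothing.
3. Vortex for 30 seconds and hold briefly on ice. Time all tubes equally, including blanks and pools, to keep them comparable.
4. Add 220 µL of cold acetonitrile, vortex for 30 seconds and chill for 30 minutes to precipitate protein.
5. Spin at 16,000 × g for 15 minutes at 4 °C and keep the supernatant.

Expect higher signal in both polarities and better reproducibility mainly in positive mode. Evidence is limited, so first compare five or more pool replicates each way for intensity, variation and priority analytes. Validate polar or acid-labile targets separately, and never mix preparations within a study.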